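A gut microbiologist would naturally assume that well-dialyzed food contains no small acids, so any excess over a water control must come from fermentation. Yet acids can survive dialysis, for unknown reasons. Sampling each culture at the start reveals what the bacteria never made.

A virologist may similarly take shell protein pelleted from culture fluid as a count of non-infectious particles. But a mutant that builds no recognizable particles can give a strong band, probably from protein shed on membrane fragments. Both assays accept more than their labels imply.

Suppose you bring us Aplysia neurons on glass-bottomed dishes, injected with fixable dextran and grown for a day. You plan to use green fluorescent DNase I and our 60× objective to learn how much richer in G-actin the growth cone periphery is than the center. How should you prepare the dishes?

Here too, one readout admits several materials, and each raises the apparent amount of the target. Filament pointed ends and mitochondria bind DNase I, joining your signal as stray protein joins the pellet. A cell-free background misses them, just as water misses the food's acids. Present evidence, which is slight, places most of this residual in the organelle-rich center, so DNase I/dextran probably makes the periphery look less enriched than it is.

We recommend fixing half the dishes before permeabilization. Extract their sisters alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, adjusted to about 1000 mOsm. Wash once and fix. Stain and image both sets identically. Calculate enrichment from the fixed-first set, and accompany it with the proportion of each region's DNase I signal remaining in the extracted set.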